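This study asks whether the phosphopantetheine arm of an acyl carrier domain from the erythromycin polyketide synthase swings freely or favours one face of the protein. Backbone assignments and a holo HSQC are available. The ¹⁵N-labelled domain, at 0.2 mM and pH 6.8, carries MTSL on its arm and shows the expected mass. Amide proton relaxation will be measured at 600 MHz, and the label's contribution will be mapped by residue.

The primary outcome will be Γ₂ = R₂(paramagnetic) − R₂(reduced), measured on one sample. After paramagnetic acquisition, we will add 1 mM ascorbic acid, incubate for two hours at 25 °C, confirm pH and stable peak recovery, and reacquire.

We will not rely on ATSL, whose slightly different head group can trap the arm in two long-lived states, splitting key peaks and lengthening apparent distances. That concern rests on a single protein, so our reference will itself be compared with holo. Doubled peaks will disqualify it, even if mass spectrometry shows one species.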